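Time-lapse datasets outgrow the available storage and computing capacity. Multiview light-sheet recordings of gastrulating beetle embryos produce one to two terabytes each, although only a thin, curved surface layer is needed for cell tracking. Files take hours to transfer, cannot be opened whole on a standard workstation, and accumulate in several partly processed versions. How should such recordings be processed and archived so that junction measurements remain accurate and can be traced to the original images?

Archive one untouched copy of each recording with a backup, and do the daily analysis on extracted surface maps that retain their 3D coordinates. These are often around a hundred times smaller.

1. Write the raw data to a server near the microscope, record checksums, and process there to avoid repeated transfers.

2. Convert to a chunked, multiresolution format such as OME-Zarr or N5, so that Fiji or napari loads only the region in view. Lossless compression typically saves two- to threefold.

3. Register the views in BigStitcher, ideally using beads. Fuse only the embryo's bounding box, one time point at a time, and treat fused volumes as temporary.

4. Fit the surface and keep a shell about 10 to 20 µm thick at full resolution. Refit over time, and inspect folds and places where serosa covers the germband, since projecting two layers together creates false junctions. Keep small 3D crops there.

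5. Unroll the shell into overlapping maps with a tissue cartography tool such as ImSAnE or Blender Tissue Cartography, then segment and track on those.

6. Map the vertices back into 3D before measuring lengths, angles or areas, because flattening distorts them. For intensities, return to the best original view.

7. Store each measurement with its embryo ID, time point and coordinates, alongside the transforms, meshes, parameters and code version.

8. Put the raw data on tape or cold storage in two locations, checking retrieval fees first. Keep maps, tracks and manual corrections backed up online, and deposit published data in the BioImage Archive.

Before deleting intermediates, compare about fifty junctions with the raw views, including the poles and late stages, and confirm that you can regenerate one result from the archive. If you have no server, the same workflow runs more slowly on a workstation with 64 to 128 GB of RAM and a large SSD.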